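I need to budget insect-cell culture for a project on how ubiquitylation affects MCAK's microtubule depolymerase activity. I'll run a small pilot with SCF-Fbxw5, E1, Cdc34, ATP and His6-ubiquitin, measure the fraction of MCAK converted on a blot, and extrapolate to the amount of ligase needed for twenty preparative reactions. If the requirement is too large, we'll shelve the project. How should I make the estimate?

Base it on a pilot with untagged ubiquitin, and use that for production too. MCAK is a good SCF-Fbxw5 substrate that reacts slowly with His6-ubiquitin, even with Cdc34. Your proposed pilot could inflate the ligase budget enough to sink a workable project.

Mix 0.2 µM MCAK with 75 µM untagged ubiquitin, 170 nM E1, 0.25 µM Cdc34 and 0.05 µM neddylated ligase. Incubate with ATP at 30°C for 15 minutes, alongside a tube without ligase, and measure conversion on an MCAK blot.

This recipe uses one mole of ligase per four moles of MCAK. If f is the fraction converted and r is the fraction recovered after cleanup, then P moles of product require P/(4 × f × r) moles of ligase. Divide the total for all twenty reactions by your ligase yield per liter, and scale up at unchanged concentrations.

Should you want a purification handle, Flag-ubiquitin at 75 µM performs well with MCAK and Cdc34, and you can pilot that instead. Otherwise, order the culture volume calculated from the untagged reaction.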